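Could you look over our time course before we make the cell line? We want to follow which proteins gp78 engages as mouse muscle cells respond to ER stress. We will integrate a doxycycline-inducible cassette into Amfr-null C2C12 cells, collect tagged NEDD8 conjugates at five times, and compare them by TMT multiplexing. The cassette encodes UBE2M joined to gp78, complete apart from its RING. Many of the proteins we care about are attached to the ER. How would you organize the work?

Each reporter signal you want begins with the fusion placing NEDD8 on a bound protein. Induction and multiplexing cannot recover a transfer that never happened, and membrane-embedded gp78 fusions can accumulate while labeling very little. Your time course could end up tracking background.

I would postpone integration for one transient pilot. Fuse UBE2M to the CUE domain and, separately, to the stretch from CUE through G2BR. Both lack the membrane region, yet such fragments can label ER-anchored proteins. Run them beside your present design and unfused gp78 in the null cells, all with tagged NEDD8.

After confirming expression, keep only fusions that both raise total conjugates and modify FAF2. Make lines from two if possible. I expect CUE through G2BR to be useful, though the evidence is slim enough that your blots should overrule me.

In the multiplex, reserve channels for free UBE2M and a binding-defective fragment. Confirm interesting changes using intact gp78, since CUE may capture other ligases' substrates and miss those recognized within the bilayer.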